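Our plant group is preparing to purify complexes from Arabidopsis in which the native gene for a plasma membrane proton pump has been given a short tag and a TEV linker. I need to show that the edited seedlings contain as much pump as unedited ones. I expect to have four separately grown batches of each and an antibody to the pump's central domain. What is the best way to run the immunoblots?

Use that linker to take the tag off before you compare the plants. With the tag attached, a weak band could mean either less pump or poorer detection. Poorer detection is established for a small N-terminal tag on GluA2 in mouse brain, although it is unexplained. It may or may not apply to your pump.

Extract each batch without heat, SDS or iodoacetamide. Set up a TEV tube and a vehicle tube for every extract, including the unedited ones. As a first attempt, use 1 µg of TEV per 50 µg of protein in pH 8 buffer with 1 mM DTT, at 30°C for an hour. Optimize until the edited pump forms one band of about native size with no detectable tag, while the unedited pump is unaffected.

Denature, blot all conditions together without saturating, and measure bands with their smears, corrected for loading. Compare edited/unedited ratios and their confidence intervals. Some tagged lines really do express less, so verify a persistent deficit another way. Use the protease-treated ratio as your estimate of pump content.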